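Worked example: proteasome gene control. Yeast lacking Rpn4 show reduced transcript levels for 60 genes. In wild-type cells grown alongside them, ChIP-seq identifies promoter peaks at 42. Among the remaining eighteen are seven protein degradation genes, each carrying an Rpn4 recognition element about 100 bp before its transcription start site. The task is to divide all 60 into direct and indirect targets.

Those seven elements lie close to start sites, where initiation machinery may hide a bound factor from ChIP. This bias is not established for Rpn4, so examine whether independently confirmed sites at similar distances give peaks. Meanwhile, dependence, motif position and pathway justify listing all seven as possibly direct. A second reliable ChIP experiment could reveal several, yet another negative would not prove them unbound. They remain candidates until tested without fixation or antibodies, for instance by comparing UV damage at each element in wild-type cells, deletion cells and naked DNA.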